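Dear student,

Fluorescent tagging is meant to reveal where a protein goes and when. Yet in Dictyostelium amoebae, an overproduced tagged protein can sit continuously at the centrosome, the microtubule organising centre, although at native levels it appears only briefly. Surplus copies probably outrun the usual controls, a risk whenever we boost something to see it. That brings me to your project.

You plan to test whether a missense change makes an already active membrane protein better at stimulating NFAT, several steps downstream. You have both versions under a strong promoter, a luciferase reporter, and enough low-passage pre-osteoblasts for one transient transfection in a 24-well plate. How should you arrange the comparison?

You too will be inferring normal behaviour from an abnormal amount, and abundance wipes out distinctions. As a brief visitor comes to resemble a resident, your wild type may come to resemble a stronger mutant, leaving you to report that the change does nothing. The amoeba problem calls for tagging the native gene, but you have a cheaper option, because transfected protein takes time to build up.

By 24 hours, a mutant three times as active can be indistinguishable in these cells, probably owing to saturation. So don't wait on account of the indirect pathway. Use 100 ng each of expression plasmid and reporter per well, and lyse at about 9 hours, a reasonable though thinly tested starting time. Include neutral plasmid wells for calculating induction, and save parallel wells to check equal abundance by immunoblot.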